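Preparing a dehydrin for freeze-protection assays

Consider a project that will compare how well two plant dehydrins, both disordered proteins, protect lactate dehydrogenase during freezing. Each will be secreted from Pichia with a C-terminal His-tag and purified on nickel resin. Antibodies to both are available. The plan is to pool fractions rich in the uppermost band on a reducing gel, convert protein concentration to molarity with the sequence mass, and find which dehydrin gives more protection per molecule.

These are disordered proteins passing through a yeast's secretory pathway, and in that setting the uppermost band can be a fragment. O-linked mannose can slow a truncated chain until it runs above the intact calculated mass. Fragments without a tag can also accompany tagged protein on nickel, even in guanidine. Whether dehydrins behave this way is not established, but an unnoticed fragment would make the molarity wrong and might lack protective segments. The comparison therefore starts with evidence for both ends of each protein.

1. Stain a gel of concentrated eluate. This can reveal small pieces that a blot of unconcentrated medium misses.

2. Check the C-terminus. Run reduced eluate on anti-His and anti-dehydrin blots beside a similar amount of tagged control. Suspect truncation wherever dehydrin appears without tag.

3. Check the N-terminus, even in bands that carry the tag. One workable transfer uses 0.2 µm PVDF in 10 mM CAPS, pH 11, with 10% ethanol, at 100 V for one hour. Sequence the major bands, including the uppermost, and allow for more than one start in each.

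4. Estimate maximum polypeptide mass by multiplying the residues from the observed start to the construct's end by roughly 110 Da. A start that leaves 100 residues means at most about 11 kDa, wherever the band runs.

5. To investigate slow migration, use PAS staining and digest about 2 µg with 0.45 units of jack bean α-mannosidase at 37 °C for 18 hours, with untreated and enzyme-only lanes. A downshift supports mannosylation. Digested bands can stay smeared and should not be used to assign length.

6. Pool fractions containing the species with only the intended start and a retained tag, purifying further if fragments accompany it.

Calculate molarity from the polypeptide concentration and sequence mass of those verified pools, and compare freeze protection across matched molar dilutions.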